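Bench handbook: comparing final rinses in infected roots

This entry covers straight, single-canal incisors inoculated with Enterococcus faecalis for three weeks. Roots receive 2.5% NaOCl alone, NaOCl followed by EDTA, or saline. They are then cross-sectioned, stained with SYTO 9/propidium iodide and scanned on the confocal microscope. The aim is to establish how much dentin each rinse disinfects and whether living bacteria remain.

1. **Keep NaOCl out of all preparation.** It degrades collagen, EDTA deepens the erosion, and the damaged dentin can stain red without bacteria. That color fades outward like a killing gradient. Neither washing nor thiosulfate reverses the damage.
2. **Open the tubules gently.** Instrument under saline, sonically activate 17% EDTA and finish with ultrapure water. Pilot the shortest effective exposure to limit erosion.
3. **Run uninfected roots through every complete rinse protocol.** Where NaOCl is the treatment, red/total fluorescence may exaggerate killing, and undamaged saline roots cannot reveal by how much. Include untreated infected and uninfected roots as baselines.
4. **Match settings, depths and root levels.** You must measure background locally because the artifact rests on mainly qualitative evidence from one group and has no correction factor.
5. **Set scoring rules at high magnification.** Accept bacterial signal inside tubules, and reject rings around them and haze between them. The rules should find almost no killing in uninfected roots. If separation fails, declare fluorescence confounded and use culture, which is unaffected.
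6. **Measure areas.** On coronal, middle and apical sections, trace the dead-bacteria zone and subtract the lumen. Trace green colonization likewise in infected controls. A single depth misleads because sclerosis restricts penetration more mesiodistally than buccolingually.
7. **Count survivors.** Split each section into 16 equal sectors. Divide the number with green bacteria inside the reached zone by the number evaluable. Bacteria commonly survive where irrigant has passed.
8. **Model treatment, level and sclerosis grade.** Add a random tooth intercept because sections share a root. Log-transform skewed areas and use a beta-binomial model for sector counts. Compare within levels, as coronal areas can be roughly triple apical ones.
9. **Present area and survival together.** A wide zone may still harbor live cells. Label both exploratory, since experience is limited to straight canals and single-species biofilms.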